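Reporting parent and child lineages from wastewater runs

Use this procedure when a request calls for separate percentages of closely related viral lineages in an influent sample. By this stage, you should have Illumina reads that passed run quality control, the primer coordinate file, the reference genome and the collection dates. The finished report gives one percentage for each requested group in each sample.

1. Fit haplotypes with WEPP instead of using one barcode per lineage. Actual genomes depart from lineage roots and can share a neighbor's mutations, which makes barcode fits move abundance between relatives. High coverage and narrow bootstrap intervals offer no protection.
2. Load the entire labeled mutation-annotated tree, current through your collection dates and including ancestors, along with your run files. The program can only select genomes that the tree contains.
3. Mask bases under Phred 20 and alleles under 0.5%, because errors can resemble rare haplotypes.
4. Aim for about 2,500× if a 1% haplotype matters, because accuracy is best above 25× per haplotype.
5. Let haplotypes below 0.5% merge into their nearest candidates one at a time. Deleting them together could remove a real cluster.
6. Sum by lineage only after fitting, counting each haplotype once and resolving aliases, so that descendants are neither lost nor duplicated.
7. Pool groups spanned by indistinguishable haplotypes, since the reads cannot support that division.
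8. Test new splits on simulated mixtures of real genomes, since mixtures of roots hide the mismatch.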